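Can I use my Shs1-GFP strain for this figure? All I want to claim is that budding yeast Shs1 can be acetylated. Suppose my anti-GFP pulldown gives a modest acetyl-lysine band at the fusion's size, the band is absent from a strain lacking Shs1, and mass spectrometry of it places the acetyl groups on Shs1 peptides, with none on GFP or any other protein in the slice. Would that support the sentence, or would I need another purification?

A band like that appears when the antibody binds acetylated lysines on whatever has migrated to that position. In principle those could belong to Shs1, to GFP, or to another protein of similar size. The controls you describe would assign them to Shs1.

The strength of the band is a separate matter. Shs1 with C-terminal GFP or triple-HA gives much less signal than the untagged protein. That causes trouble when someone wants to know how acetylated native Shs1 is, or takes a nearly blank lane to mean that it is unmodified. For those purposes you leave Shs1 untagged and purify it through Cdc11-GFP.

Your claim, however, is only that the modification can occur, and you would have a verified positive. A tag that lowers the signal does not undo that finding, so a second purification would leave your sentence unchanged. Use the Shs1-GFP pulldown, show the control lane and the peptide evidence beside it, and state that Shs1 can be acetylated.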